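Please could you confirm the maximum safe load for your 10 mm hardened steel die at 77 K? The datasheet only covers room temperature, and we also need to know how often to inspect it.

I can't confirm a safe load, as I'm not the die's manufacturer and don't have its design data. Treat it as unrated at 77 K until the maker or a qualified engineer approves it in writing. Hardened steels generally get stronger on cooling but lose toughness, so a small flaw can cause sudden fracture below the room-temperature limit. No general derating factor covers that.

Send the maker the model, load history, target pressure and expected number of cycles. Ask for the steel grade and heat treatment, the permitted load at 77 K for both body and pistons, and a service life. Mention any shrink-fitted sleeve, since cooling can alter its preload. For specifying your needs, 1 GPa on a 10 mm bore takes 78.5 kN, or about 8 tonnes.

The inspection interval should come with that rating. Once the die is approved, I'd start with this routine:

- Before every run, examine the warm, dry parts under magnification for cracks, chips, scoring and rust, and check that the pistons slide freely.
- After the first cold run and roughly every 20 thereafter, measure the bore and pistons, since transformation of retained austenite can change the fit.
- Arrange magnetic particle or dye penetrant testing before first use, then every 50 to 100 cycles or annually, whichever comes first, and after any jam or overload.

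Retire any cracked or permanently deformed part. In use, cool slowly without load, align carefully and work behind a shield rated for fragments, with good ventilation. Load the die dry and let it warm with the pistons free to move, because trapped liquid nitrogen can eject them.

If the maker won't rate it, buy or borrow a cell designed for cryogenic work, typically in copper-beryllium, a suitable maraging steel or a nickel-chromium-aluminium alloy. Surviving one trial loading would not establish that your present die is safe.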